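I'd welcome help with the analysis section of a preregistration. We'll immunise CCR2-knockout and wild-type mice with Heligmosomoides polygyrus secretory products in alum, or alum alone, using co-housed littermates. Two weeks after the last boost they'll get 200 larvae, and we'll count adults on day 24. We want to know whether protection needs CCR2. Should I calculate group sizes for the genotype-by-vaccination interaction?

Most reviewers would ask about microbiota differences between the lines, but your co-housed littermates deal with that.

My concern is that your test needs every group to reach a late endpoint, while one faces tissue injury with both a cellular defect and no protection. Two disadvantages that are tolerable separately can be fatal together, and extra replicates won't rescue a group that can't survive.

For you, that group is the alum-only knockouts, and the injury is larval exit from the gut wall. Without them there is no interaction to estimate. A few lightly infected survivors could also make the vaccine's benefit look smaller in knockouts, suggesting a need for CCR2 that isn't there.

At your dose, unvaccinated CCR2-deficient mice can die with intestinal bleeding on days 7–9, while vaccinated ones survive and clear the worms. The cause is unproven and your rate may differ, so pilot a few before registering, with agreed humane endpoints and close checks on days 6–10. If there are losses, sample that group and matched comparators on days 5–6. That gives you establishment and cell recruitment, though it is too early for expulsion.

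Size the main experiment to compare vaccinated knockouts with vaccinated wild types on day 24, reporting the difference with a confidence interval. Keep alum-only wild types to confirm the challenge. Calculate protection as 1 − (vaccinated mean / control mean), saying when the denominator is wild-type. Register survival as an outcome, and make the interaction test conditional on all four groups remaining largely intact.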